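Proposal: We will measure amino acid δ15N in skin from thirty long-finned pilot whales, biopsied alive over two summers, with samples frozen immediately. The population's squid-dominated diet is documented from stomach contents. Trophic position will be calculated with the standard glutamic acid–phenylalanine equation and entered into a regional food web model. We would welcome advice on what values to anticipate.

Review: Decay is the usual objection to whale tissue, but promptly frozen biopsies dispose of it. My concern is that the calibration comes from very different animals. Where a marker gains less per feeding step than its calibration assumes, predators are placed too low. Killer whales can lose about two levels under your equation. I suspect that pilot whales will also read low, and your model would then understate their role as predators.

Please add the proline estimate, TP = 1 + (Pro − Phe − 3.1)/4.5, which is plausible in Norwegian killer whale skin. Its record across labs is uneven, and it can put species in the wrong order. Test it against one plus the diet-weighted mean prey position from your stomach data, and drop it if it misses badly. Restrict comparisons to this population's skin. For subtler dietary differences, threonine is undependable, so cluster the multi-amino-acid profiles, labelling the groups with any individuals of known diet.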